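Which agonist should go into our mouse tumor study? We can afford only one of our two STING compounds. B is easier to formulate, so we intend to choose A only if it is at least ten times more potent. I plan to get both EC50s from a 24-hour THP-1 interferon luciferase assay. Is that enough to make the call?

No, because your tenfold rule could give different verdicts at different hours. In those cells, diABZI-3's EC50 drops about 100-fold between 8 and 24 hours, whereas SR-717's roughly halves. diABZI-3 wins at both times, but its margin expands some 70-fold. Even a much smaller drift in your pair could cross your cutoff.

Add an 8-hour reading and do three independent experiments. Make the dilution series wide enough to keep both plateaus in view after a 100-fold shift. For each experiment and time, work out R = EC50_B / EC50_A, then test whether log R differs between the times.

If it does, quote both values with their hours and read once more, later, to see whether R settles. Then compare onset. One option is following STING phosphorylation from 0.5 to 6 hours at each compound's EC80, noting which endpoint supplied that dose.

Advance A under your rule if it clears tenfold throughout, and B if A never does. If the verdict flips with time, get mouse exposure data before committing to either.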